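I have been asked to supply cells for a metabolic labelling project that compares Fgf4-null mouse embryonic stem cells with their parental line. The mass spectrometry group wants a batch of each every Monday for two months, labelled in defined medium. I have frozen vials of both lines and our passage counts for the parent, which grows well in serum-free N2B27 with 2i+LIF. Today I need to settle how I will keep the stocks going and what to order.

One medium for both is tempting, since 2i already inhibits MEK downstream of FGF4. Yet Fgf4-null cells can slow severely over long periods in serum-free 2i+LIF, which would wreck my later deliveries. I will keep the mutant on fibronectin in 2i+LIF plus 10% fetal bovine serum from thawing. Each batch comes out of serum at least one day before labelling, so serum signals are less likely to mask the cells' own. The slowdown is one laboratory's practical observation, so I will count at every passage to see how ours behave.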